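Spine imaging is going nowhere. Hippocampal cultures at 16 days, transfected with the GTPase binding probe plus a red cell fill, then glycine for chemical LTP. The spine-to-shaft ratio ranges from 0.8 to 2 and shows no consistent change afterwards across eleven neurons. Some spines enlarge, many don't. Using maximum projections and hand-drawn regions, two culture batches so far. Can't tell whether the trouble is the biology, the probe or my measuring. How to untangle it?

I'd suspect measurement first, since maximum projections bias ratios in small, dim spines. Inconsistent induction comes next, then the probe.

1. Reanalyse using background-subtracted sum projections, drawing regions on the red channel only. Normalise each spine's probe/fill ratio to the shaft, then to its own baseline, and compare growing with unchanged spines.
2. Check induction using red intensity. Only some spines should enlarge, but lasting growth should exceed that in APV controls. Otherwise, try 200 µM glycine for 3 to 5 minutes, magnesium-free, with bicuculline and strychnine.
3. Test the probe against a binding-dead version, coexpressing a suitable GEF. Choose dim cells, since excess probe masks recruitment.

Next time, image every 30 to 60 seconds initially to catch transients. If growing spines still show nothing, try a FRET sensor, ideally with glutamate uncaging.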